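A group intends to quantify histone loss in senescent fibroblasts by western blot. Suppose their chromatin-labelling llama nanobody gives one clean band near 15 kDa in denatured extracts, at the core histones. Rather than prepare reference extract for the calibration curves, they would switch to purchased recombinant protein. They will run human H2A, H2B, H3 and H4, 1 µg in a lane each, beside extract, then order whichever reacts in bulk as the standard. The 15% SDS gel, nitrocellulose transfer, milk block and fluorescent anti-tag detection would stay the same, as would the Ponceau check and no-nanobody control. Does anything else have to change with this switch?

A single band near 15 kDa need not contain a single protein. H2A, H2B and H3 run close together on a 15% gel, with H4 a little below, so the extract lane delivers overlapping histones to a small patch of nitrocellulose. The purchased proteins would each arrive alone. Whether that matters depends on what the nanobody sees.

Nanobodies often recognise folded surfaces, and one that labels chromatin could well bind a surface shared by two histones, such as the acidic patch of the H2A–H2B dimer. Denaturing the extract seems to exclude that, but SDS is largely removed during transfer and washing, and neighbouring histones may partly refold together on the membrane. The clean band is therefore compatible with a binder that needs a pair. In that case all four recombinant lanes could be blank, or one might react weakly and be ordered as a standard that badly inflates the estimated histone content.

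Bacterially expressed histones also lack the modifications found in fibroblasts, which is another possible cause of blank lanes. Ponceau would show that protein had transferred, but could not distinguish these explanations. A microgram should be ample for a reactive protein, and the no-nanobody control covers binding by the detection reagent. Milk and the fluorescent readout already work with extract, so I see no reason to alter them.

I would add two lanes to the planned gel, one with equimolar H2A and H2B and one with H3 and H4, mixed before loading and untagged so that they migrate like the native proteins. If a single histone reacts as strongly alone as with its partner, they can order it. If a mixture is needed for full signal, I would keep reference extract for the curves, because the response would then depend on band overlap and refolding, which purified protein may not reproduce. If only extract reacts, it likewise remains the standard. The bulk order should wait for that six-lane comparison.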